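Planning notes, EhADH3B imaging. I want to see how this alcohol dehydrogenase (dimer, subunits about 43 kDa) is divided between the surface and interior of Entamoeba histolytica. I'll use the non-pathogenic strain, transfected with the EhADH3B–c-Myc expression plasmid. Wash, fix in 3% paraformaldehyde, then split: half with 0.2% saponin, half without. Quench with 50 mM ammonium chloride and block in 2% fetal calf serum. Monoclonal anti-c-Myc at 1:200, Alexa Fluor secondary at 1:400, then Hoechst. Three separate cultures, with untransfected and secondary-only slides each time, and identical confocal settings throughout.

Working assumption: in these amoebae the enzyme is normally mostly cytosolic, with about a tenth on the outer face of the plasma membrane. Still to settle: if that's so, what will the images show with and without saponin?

What we detect is Myc epitope that antibody can reach. Without saponin, that means the outer face, unless fixation has made a cell leaky. Such cells should be a minority, recognisable by their filled interiors. Amoebal autofluorescence and nonspecific binding could mimic a weak rim, but our untransfected and secondary-only slides measure those.

Could the tag or plasmid expression misdirect the enzyme? Overexpression might shift the proportions, but Myc is a short peptide with no targeting signal. It would have to block export or reroute much of a soluble enzyme to change the pattern, and we have no reason to expect either.

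Could saponin hide the internal pool? Cross-linking should retain a roughly 86 kDa dimer well. Permeabilisation is partly reversible, though, so we keep saponin in that half's antibody and wash buffers.

We should therefore see strong, diffuse cytoplasmic staining with saponin, with dark vacuoles and any rim hard to distinguish. Without it, we should see a thin, possibly patchy outline around a dark interior, with much less total signal. If there were no surface pool, that outline would match untransfected cells. Because the surface tenth is concentrated in a thin shell, rim brightness won't directly give its share.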